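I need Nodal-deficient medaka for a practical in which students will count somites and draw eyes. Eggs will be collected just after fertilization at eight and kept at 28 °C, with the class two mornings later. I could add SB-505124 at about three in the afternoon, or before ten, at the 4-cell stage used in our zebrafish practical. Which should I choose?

The obvious worry is that yolk and oil droplets will hide the defects from beginners, but two-day-old embryos will be far enough through segmentation to show them.

What separates the options is developmental age at exposure, and the earlier one has only another species to recommend it. An early start sounds thorough, but tolerance at a given stage needn't carry over between animals. Here it apparently doesn't: medaka dosed before the blastula stage are reported to fall apart, though nobody knows why or how often. The morning option could leave the class with debris to draw.

I'll take the afternoon, about seven hours after fertilization. I'll confirm stages 10–11 under the microscope, set younger eggs aside and dose before gastrulation. Just 7.5 µM is enough with chorions on, which means 0.75 µL of 10 mM stock per mL, left in. Each bench will get solvent-treated siblings to compare with embryos that should show somite loss, severe nervous system defects and often a single eye.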